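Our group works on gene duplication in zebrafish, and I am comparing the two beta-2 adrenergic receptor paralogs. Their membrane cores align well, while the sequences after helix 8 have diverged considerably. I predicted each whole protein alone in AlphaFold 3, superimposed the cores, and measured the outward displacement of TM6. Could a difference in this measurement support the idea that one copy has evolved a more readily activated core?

The divergence after helix 8 is what catches my eye. AlphaFold 3 can fold that disordered tail back into the receptor's own transducer cavity, where it mimics a binding partner and probably favors outward helices. If one paralog's tail is inserted more often, equivalent cores could look different. Neither poor tail confidence nor superimposing only the cores protects you. You need to repeat the prediction with the tails absent.

1. For each paralog, count existing models with an occupied cavity and check whether they are more open. How strongly this affects fish receptors is uncertain.
2. Cut both inputs at aligned positions just following helix 8, judged from homologous structures and falling pLDDT. Test a second nearby position, and make sure the helix stays intact.
3. Use mature N-termini, excluding a signal peptide if present. Any known cleavage products need separate runs with the matching endpoint. Watch for N-terminal residues settling in the ligand pocket.
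4. Produce five models for each of 20 seeds, for both long and short versions.
5. Take the Cα separations 3.50 to 6.36 and 5.58 to 8.47, along with two across the adrenaline pocket. Draw a two-dimensional histogram for each pair, showing active and inactive human receptor structures for reference.
6. Set each long version against its short one. Opening found only in the long version points to the tail. Shortening need not close the receptor, because training bias or N-terminal docking may remain.
7. Only then compare the two shortened paralogs.

A surviving difference would justify a conformational sensor or G protein recruitment experiment, although the fraction of open models does not measure time spent active. The tails may also have evolved real regulatory roles that this comparison excludes. To explore their phosphorylation-dependent binding to arrestin, model them intact with an arrestin lacking its autoinhibitory C-terminus, and treat ipTM and interface PAE as suggestive only.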